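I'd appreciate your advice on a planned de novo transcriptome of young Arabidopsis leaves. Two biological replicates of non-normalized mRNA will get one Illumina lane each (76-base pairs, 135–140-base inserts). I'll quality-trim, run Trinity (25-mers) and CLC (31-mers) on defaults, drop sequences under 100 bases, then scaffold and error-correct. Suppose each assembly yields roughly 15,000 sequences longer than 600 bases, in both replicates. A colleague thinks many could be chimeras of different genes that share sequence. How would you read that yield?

Young Arabidopsis leaves express very roughly 15,000 to 20,000 of the plant's approximately 27,000 protein-coding genes, and typical transcripts exceed a kilobase. A lane of non-normalized reads should cover many of these well, so 15,000 sequences above 600 bases requires no artifact to explain it.

Chimeras can form where genes share an exact stretch about as long as the assembly k-mer, and the short inserts offer little help across longer repeats. Agreement between replicates would not exclude them, because the same shared sequences would cause the same errors. To change the interpretation, however, thousands of contigs would have to be false joins. Most Arabidopsis duplicates are old enough that substitutions frequently interrupt exact matches, and 76-base reads can resolve many short shared stretches. Trouble should concentrate in recent duplicates and in neighboring genes with overlapping transcript ends, giving a small minority of contigs, perhaps a few percent as a rough estimate.

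A more ordinary limitation is that sequences do not correspond one to one with genes. Trinity can report several isoforms, and weakly expressed transcripts break into pieces, so the gene count will probably be somewhat lower.

The yield is best read as a normal, credible recovery of the moderately and highly expressed leaf transcriptome, with most sequences being real whole or partial transcripts. Widespread chimerism is unlikely. Aligning the contigs to the Arabidopsis reference genome and annotation will count the distinct genes and identify the minority that join separate loci.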